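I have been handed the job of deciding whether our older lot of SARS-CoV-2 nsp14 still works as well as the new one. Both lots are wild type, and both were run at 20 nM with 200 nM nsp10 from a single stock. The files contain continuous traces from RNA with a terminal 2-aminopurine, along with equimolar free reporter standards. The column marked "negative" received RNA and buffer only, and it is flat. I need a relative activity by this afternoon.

My first question is whether that negative column is a fair zero. I would hesitate if it held D90A/E92A, because that mutant may retain activity with nsp10. Laboratories get conflicting answers, so anyone using it should check their own preparation and, if it rises, test the separately purified subunits alone and together before blaming RNase.

These negative wells contain no enzyme, though, and there is no mutant anywhere on the plate. Residual catalysis cannot be hiding in my baseline, so I can do the routine calculation.

I will convert each reading using (F − F_RNA)/(F_free − F_RNA), taking F_RNA from the negative column and F_free from the standards. A terminal reporter needs only one excision, so I can fit the early linear stretch. I will avoid the plateaus, where a weaker lot could have caught up. The enzyme concentrations match, which makes the old slope divided by the new slope my relative activity. I will send that ratio today, together with its uncertainty and the assay conditions.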